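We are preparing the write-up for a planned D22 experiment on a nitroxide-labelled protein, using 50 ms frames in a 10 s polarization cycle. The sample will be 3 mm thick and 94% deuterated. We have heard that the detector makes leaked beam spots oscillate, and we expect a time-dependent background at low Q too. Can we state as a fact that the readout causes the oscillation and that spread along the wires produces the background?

The usual first move is to subtract the cycle mean and blame the electronics for any leftover background. That leaves the modulation in the data and overstates what is known.

You can say plainly that the spot modulation comes from the detector system, is locked to the framing and steps regularly in phase between rows. It can approach one part in a thousand and survives summing cycles. The readout, however, is only the probable route. Spread along the wires is the likely reason for the low-Q background, but uneven polarization could contribute.

You can make the correction without settling the mechanism.

1. Reduce beam leakage as far as possible. Before using a spot as a monitor, compare its variation with ΔT/T ≈ 0.1ΔP, where ΔP is the bulk polarization change from NMR. Spots can exceed this by tens of times, and normalizing would carry that into all your data.
2. Acquire a blank with the protein's microwave cycle, trigger, frames, geometry and beamstop, and comparable statistics. A dilute sample removes some signal. Matched solvent should not, but check that it reproduces the spot modulation.
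3. With both on a common scale, subtract the cycle mean at each Q to obtain Z(Q,k).
4. Sum over the M = 200 frames to obtain C = (2/M)ΣZ cos(2πk/M) and S = (2/M)ΣZ sin(2πk/M).
5. Map the phase, atan2(S,C), over bright pixels, and compare radial averages from strips that cross and avoid the spots, to locate the artefact.
6. Take sample minus blank for C and S at each Q, stating that this assumes a stable detector.

Describe this as a workable correction. It has not been shown to be better than fitting the signal together with a background varying in Q and time, with ΔP constrained by NMR.

In the write-up, attribute the spot modulation firmly to the detector system. Keep “probably” for the readout and “likely” for spread along the wires, and mention uneven polarization as a possible contributor.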